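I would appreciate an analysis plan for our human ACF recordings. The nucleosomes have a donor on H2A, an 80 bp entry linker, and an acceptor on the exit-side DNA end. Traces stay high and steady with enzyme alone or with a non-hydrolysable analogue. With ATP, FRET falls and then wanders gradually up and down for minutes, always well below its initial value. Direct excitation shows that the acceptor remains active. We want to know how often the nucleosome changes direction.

A hasty report that dismissed these swings as dye-induced failures would throw away the movement you want to measure. That concern applies when an entry-side dye is pulled into the core, where it may hinder sliding and provoke abrupt resets. Support for it is limited and varies among laboratories, so such constructs need their own gel comparison with unlabelled nucleosomes.

Your acceptor is on the exit side. It moves away from the core and never returns even to its starting position. Your steady control traces also show that binding does not explain the signal. Go ahead with the standard analysis.

1. Select one donor labelling class and trim blinking and bleaching.
2. Convert FRET to position using nucleosomes with known exit linker lengths.
3. Divide the traces into outward runs, inward runs and pauses, requiring each run to exceed the noise.
4. Divide the number of direction changes by the time observed after sliding begins, using only stretches within the calibrated range.

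Report that value as the reversal frequency, with uncertainty estimated by resampling molecules.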